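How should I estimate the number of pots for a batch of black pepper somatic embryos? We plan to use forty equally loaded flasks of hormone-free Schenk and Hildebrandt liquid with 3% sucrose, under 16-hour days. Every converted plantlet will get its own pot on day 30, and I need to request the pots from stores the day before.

**Best answer**

The obvious method is counting rooted plantlets, which measures early progress. Such figures mislead when the answer depends on a later step that can fail. B cells, for example, can show a normal first signal to the immune messenger IL-13 without completing their response.

Pepper has such a gap. Sucrose-converted plantlets have weak taproots, and around half die even after a charcoal rooting passage, while those converted on 3% glucose root strongly and nearly all establish.

But you are potting every plantlet, and one that later dies needs a pot just as a survivor does. Losses can't change your number. On day 29, count converted plantlets in several randomly chosen flasks, multiply the mean by forty, and round up.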